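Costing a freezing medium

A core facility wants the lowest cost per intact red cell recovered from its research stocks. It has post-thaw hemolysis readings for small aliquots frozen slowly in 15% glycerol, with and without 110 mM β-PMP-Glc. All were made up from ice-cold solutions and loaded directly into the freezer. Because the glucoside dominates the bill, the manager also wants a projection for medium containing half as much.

Repeat the freezing before calculating costs. Cold or omitted preincubation can put this additive 10–20 percentage points behind glycerol alone, while 5–10 minutes at room temperature puts it about equally far ahead. Evidence for that window is narrow, so compare 0, 5, 10 and 30 minutes, warm and cold, against matched glycerol controls. Measure the half-strength medium directly, because 55 mM can also do harm, and partial exposure need not buy partial protection. Only then divide each medium's cost by the number of intact cells it yields.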